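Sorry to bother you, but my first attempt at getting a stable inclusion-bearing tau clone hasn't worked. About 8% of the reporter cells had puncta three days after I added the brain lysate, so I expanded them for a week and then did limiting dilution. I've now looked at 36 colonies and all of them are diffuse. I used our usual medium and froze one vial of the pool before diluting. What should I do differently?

It's no bother, and you most likely just lost the positive cells during the week of expansion. Many seeded cells fail to pass aggregates on, and those that do often grow and clone less well. Even at 8% you would expect only about three positives among 36 colonies, and if the fraction had fallen to 2%, you would find none about half the time. Your usual medium is unlikely to be the problem.

Next time, clone about three days after seeding and screen a few hundred colonies. Try to raise the starting percentage first by titrating freshly sonicated lysate with Lipofectamine. If yours is a FRET line, the biggest improvement would be to sort single FRET-positive cells into three or four 96-well plates. Otherwise, plate five to ten plates at 0.5 to 1 cell per well, or plate a few hundred cells per 10 cm dish and pick the positive colonies with cloning rings. Using one part filtered conditioned medium to one part fresh helps single cells survive.

Inspect the colonies from about day seven, marking those with puncta in nearly every cell. Keep the small, slow ones for up to three weeks, because they may be the ones you want. Subclone any mixed colonies, freeze early, and check that the inclusions persist for about ten passages. Lysate from a good clone should also seed fresh reporter cells.

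Meanwhile, thaw your frozen pool and count the puncta once it has recovered. If 1% or more are positive, it is worth sorting or screening, since those cells have already kept their aggregates through several divisions. If there are almost none, start with fresh seeding.

Should positives keep disappearing even after enrichment, the tau strain may be toxic or poorly maintained by this reporter. In that case, use lysate from the day-three cells to seed a second round, or try another brain, with recombinant fibrils alongside to check your cloning procedure.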